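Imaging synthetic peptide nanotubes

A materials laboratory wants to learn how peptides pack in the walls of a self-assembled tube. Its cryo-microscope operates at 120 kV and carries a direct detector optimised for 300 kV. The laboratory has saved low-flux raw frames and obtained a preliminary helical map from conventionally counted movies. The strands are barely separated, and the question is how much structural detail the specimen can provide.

A quick report might blame all the blur on disordered tubes, although some can arise during counting. Slower electrons often leave broad patches of charge with dim tails, attributed tentatively to backscattering. Conventional counting takes each patch's centroid, which the tail displaces. Even the brightest pixel is a clearly better position for such patches.

The preferred treatment retains their shape. Threshold the gain-corrected frames and identify connected patches. Assign those of one to four pixels to sub-pixel centroids. For anything larger, divide one count equally among the pixels, so that an eight-pixel patch contributes one eighth to each. Poorly located electrons then supply coarse contrast while adding less noise to fine detail.

Since this prescription derives from a single detector model, test it and neighbouring cutoffs locally. Hold alignments constant, convert half-map Fourier shell correlation to SNR = 2FSC/(1 − FSC), and compare with ordinary counting. Then process afresh from motion correction. Gains are usually fractions of an ångström, and remaining blur may reflect chromatic aberration as well as disorder.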